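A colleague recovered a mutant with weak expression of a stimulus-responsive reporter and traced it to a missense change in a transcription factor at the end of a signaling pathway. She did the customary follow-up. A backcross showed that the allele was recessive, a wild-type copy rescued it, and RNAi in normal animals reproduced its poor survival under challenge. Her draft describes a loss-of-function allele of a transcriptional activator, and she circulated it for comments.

Neither half of that description is established yet. Some factors repress their targets until signaling converts them into activators. A version that cannot convert may be recessive and rescuable, perhaps because normal protein outcompetes it. RNAi also lowers survival, since animals without the factor cannot induce its targets. Opposite defects can thus pass all three of her checks. This is documented for one gene, and its frequency is unknown, so she needs to test her own allele.

The most useful addition is to give the RNAi to the mutant, with wild-type and empty-vector controls and confirmation of knockdown. If the reporter comes back, the mutant protein was holding it down. Survival should be scored separately, as it may remain poor.

She should also obtain nulls, ideally two. A simple loss of function should be no more severe than a null, whether homozygous or placed over one. Endogenous targets in the nulls, with and without stimulus, will show whether induction needs the factor. A double with an upstream pathway null will reveal repression if basal expression recovers.

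For now, the draft should say "a recessive missense allele" and describe its phenotypes.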